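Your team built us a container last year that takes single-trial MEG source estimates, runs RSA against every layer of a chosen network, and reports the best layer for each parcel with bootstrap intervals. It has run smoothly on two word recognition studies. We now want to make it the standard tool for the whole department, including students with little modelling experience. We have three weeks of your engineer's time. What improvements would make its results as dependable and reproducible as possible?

I'd spend the three weeks on validation and safe defaults, since the main risk is a student overinterpreting a winning layer that barely beats its neighbours or wins only under RSA.

1. In week one, build tests. Freeze your two studies as reference cases, and simulate data with a known layer, and with no signal, through the forward and inverse models. This checks recovery, interval coverage and leakage between parcels. Add input checks that stop on mismatched stimulus labels, missing conditions or too few trials.

2. In week two, add cross-validated ridge regression alongside RSA. It reweights features, so it can favour different layers, which bootstrapping RSA cannot reveal. Check how much this matters in your MEG data by comparing agreement between metrics with each one's agreement across participant halves. Show both, and name a single layer only where they agree. Then strengthen the statistics wherever these features are missing. Default to cross-validated Mahalanobis distances, bootstrap over both participants and stimuli, and correct across parcels and time windows. Report full layer curves, noise ceilings and all layers indistinguishable from the best, with no assignment where nothing beats chance. Include an untrained network and simple controls, such as word length and frequency.

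3. In week three, make runs repeatable. Use one configuration file, pin the container and network weights, and record seeds and versions in an automatic report with plain-language warnings. Reserve two days for a couple of students to run a worked example unaided, then fix whatever trips them up.

If time runs short, keep the simulations, input checks, second metric and reporting of ties, and postpone other features. Name a departmental maintainer who reruns the tests before each release.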